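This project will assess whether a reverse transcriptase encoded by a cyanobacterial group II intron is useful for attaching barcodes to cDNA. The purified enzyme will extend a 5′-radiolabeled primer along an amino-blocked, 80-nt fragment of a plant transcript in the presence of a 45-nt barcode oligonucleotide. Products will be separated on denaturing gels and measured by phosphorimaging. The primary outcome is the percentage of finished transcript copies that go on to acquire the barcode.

We will sequence every size region above the finished transcript copy and credit only its barcode-containing share. Amplification of the excised cDNA will not require the barcode. Size alone is insufficient because an enzyme may enter a second transcript internally or at its blocked end, and unannealed primer may start at template ends. Either route can place barcode-free cDNA in the expected band.

For each region, we will record intensity I, the proportion c of reads that begin with a correctly primed, finished copy, and the proportion a of all reads in which such a copy reaches barcode. Barcode reached after a second transcript copy will count, once per molecule. Roughly 100 independent reads per region will give proportions within about ten percentage points.

The outcome will be 100 × Σ(I × a) / [U + Σ(I × c)], where U is the finished, unswitched signal, including non-templated additions.

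Evidence for mixed bands rests on one enzyme, and the formula is unvalidated, so we will also run barcode-free reactions. If both these and the reads show negligible side products, intensities alone will suffice under those conditions.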